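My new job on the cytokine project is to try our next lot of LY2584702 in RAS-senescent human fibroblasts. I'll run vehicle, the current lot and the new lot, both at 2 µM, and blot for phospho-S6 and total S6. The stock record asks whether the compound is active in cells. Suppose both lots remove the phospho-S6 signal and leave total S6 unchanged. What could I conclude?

I'd be judging a treatment by one marker. That becomes risky when the marker stands in for a separate outcome, since a target's outputs needn't move together. These cells are a case in point: the drug suppresses phospho-S6 with only a slight fall in IL1A and IL1B, while knocking down either kinase lowers cytokines and leaves the marker much as it was.

Does my conclusion pass through that gap? The record asks only about drug activity, and loss of this phosphorylation is the standard evidence for it. The cytokines may well respond weakly to both lots, but that couldn't make an active lot inactive. With a clear band in the vehicle lane and steady total S6, I can enter the new lot as active at 2 µM and file the blot.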